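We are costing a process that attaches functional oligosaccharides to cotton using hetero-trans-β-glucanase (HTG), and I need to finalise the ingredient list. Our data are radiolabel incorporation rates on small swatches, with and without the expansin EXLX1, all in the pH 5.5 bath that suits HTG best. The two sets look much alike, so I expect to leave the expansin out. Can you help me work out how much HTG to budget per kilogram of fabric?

Repeat the swatch comparison at pH 4.5, 5.5, 6.0 and 6.8 before fixing either the ingredients or the budget. Your data come from HTG's optimum, where EXLX1 may contribute almost nothing. Its help is usually greatest around 4.5 and moderate at 6–6.8, so you have yet to test the baths in which it might pay.

1. Run expansin and matched buffer at least in triplicate at each pH, confirming the pH in larger mock mixtures containing the protein stocks.
2. Keep incorporation linear with time and subtract inactivated-enzyme blanks.
3. Calculate both the fold stimulation and the absolute gain in rate. A large multiple of a weak baseline may still fall short of HTG alone at 5.5.
4. For the best baths, vary the HTG dose to find what reaches your target loading in the time allowed. Divide that dose by swatch mass, then compare total protein costs per kilogram.

The supporting evidence is small-scale and uses unpurified proteins. Budget from your own measured gains, and confirm them on a larger piece of cloth.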